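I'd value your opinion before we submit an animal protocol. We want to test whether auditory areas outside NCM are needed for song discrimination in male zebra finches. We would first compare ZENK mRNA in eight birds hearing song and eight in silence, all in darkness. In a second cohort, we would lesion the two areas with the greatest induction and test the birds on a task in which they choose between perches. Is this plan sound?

The way you choose targets needs changing. Song can make finches hop even in the dark, and hopping induces ZENK in tissue beside the song nuclei. You could lesion a movement area and then read any trouble with perch choice as an auditory deficit. Choose targets from awake, still birds, as follows.

Before fixing numbers, take infrared video of about eight males over matched 30-minute periods of silence and your stimulus, and have the movements counted blind. You will need your own definition of stillness, since no cutoff is established, and it must be the same for both groups.

If playback changes movement, request about 8/p listeners, where p is the fraction staying still. Losing half would mean sixteen. Losses can be that large or larger, but the evidence is only an incidental observation in one setup, so rely on your pilot. If movement is the same in both periods, match or adjust for it instead.

Run the mapping during normal waking hours. Allow 2–3 hours of settling in darkness, followed by 30 minutes of song or silence with the lights kept off. Film controls as well as listeners, and finish scoring before anyone views sections.

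Then rank regions by how far awake, still listeners exceed awake, still controls. This is the step that protects your lesion cohort. Treat movers as a separate analysis, and note in the protocol that still birds may be the less responsive ones. No exclusions are needed if both groups turn out equally awake, silent and still.

Expect caudal mesopallium and fields L1 and L3 to hold up. Don't discard candidates just because movement also activates them, as parts of the posterior lateral nidopallium and neighboring ventral mesopallium respond to both.

If a candidate appears only in movers, run a movement-only group before assigning it a role. Reserve the lesions for areas that pass the comparison among still birds.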